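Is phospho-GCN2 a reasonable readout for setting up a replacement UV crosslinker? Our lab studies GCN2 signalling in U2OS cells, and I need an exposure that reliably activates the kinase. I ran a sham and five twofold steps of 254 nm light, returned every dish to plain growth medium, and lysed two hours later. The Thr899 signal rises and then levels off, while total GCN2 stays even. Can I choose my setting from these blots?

Yes, you can. The time to distrust that band is when you are choosing a dose of the inhibitor A-92. That compound can block phosphorylation of eIF2α while leaving much of GCN2's autophosphorylation in place, so trying to erase Thr899 encourages overdosing. There you would want the lowest dose that prevents the induced Ser51 signal without raising it in unstressed cells. Findings on that mismatch are mixed, and anyone using the drug should test it in their own cells.

Your dishes received only light and plain medium. With no inhibitor involved, you are simply asking whether the stimulus activated GCN2, and Thr899 is a suitable readout for that question.

Quantify unsaturated images, divide phospho-GCN2 by total GCN2 in each lane, and express each ratio relative to the sham. Pick the lowest UV exposure that gives a strong, clear increase, then confirm it on an independent set of dishes. Keep the confluence, the liquid covering the cells and the recovery time consistent, and remove the lids for every irradiation.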